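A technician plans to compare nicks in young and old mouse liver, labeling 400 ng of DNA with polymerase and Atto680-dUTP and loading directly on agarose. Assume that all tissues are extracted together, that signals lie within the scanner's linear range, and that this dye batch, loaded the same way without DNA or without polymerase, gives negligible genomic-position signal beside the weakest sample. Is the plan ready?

Extraction can itself nick DNA, but processing the tissues together keeps handling comparable.

Less obviously, the measurement trusts location to identify a molecule, and would mislead if a second fluorescent species shared that location. Impurities in CF680R-dUTP and certain Atto680-dUTP batches do just that. They overstate incorporation and flatten fold changes, which is why reactions generally need a P30 gel-filtration spin column.

That error requires enough impurity to matter. The DNA-free reaction would reveal comigrating material, and the polymerase-free reaction would also reveal dye sticking to DNA. Both are negligible for this batch under these conditions, so direct loading is justified. The technician can proceed, normalize each band to its DNA content, and report old liver relative to young.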